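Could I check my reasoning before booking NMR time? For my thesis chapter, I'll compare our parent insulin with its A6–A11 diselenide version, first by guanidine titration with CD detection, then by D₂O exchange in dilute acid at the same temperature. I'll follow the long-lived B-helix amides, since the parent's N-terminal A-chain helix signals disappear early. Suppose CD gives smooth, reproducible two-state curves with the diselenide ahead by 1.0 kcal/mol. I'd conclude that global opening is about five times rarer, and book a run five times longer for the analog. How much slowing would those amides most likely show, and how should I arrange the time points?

Is the arithmetic right? Yes. RT is about 0.59 kcal/mol near room temperature, so 1.0 kcal/mol gives a factor of about five. But that applies only if these amides exchange through the same unfolding that guanidine measures.

Could the exchange regime spoil it? Probably not. Chemical exchange in dilute acid takes minutes or longer, and refolding is far faster. Rates should reflect opening equilibria. Self-association could add protection, but matched, dilute samples should keep that difference small.

So does insulin open as one unit? The early loss of the A-chain signals suggests not. That helix opens far more often than the B helix, and the new bridge sits right there. CD sums helix loss across the molecule. Tightening one weak segment can shift a smooth curve, and a two-state fit will report that as global stability.

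Would the B helix share the gain? Only if its exchange requires disrupting the improved packing. It has its own anchors at B7 and B19. It may open locally, or through states where the A6 to A11 region is little changed.

How much would such routes matter? Suppose they carry half the parent's exchange, and the rest slows fivefold. The new rate is 0.5 plus 0.1, so the slowing is just 1.7-fold. If they carry four fifths, it is 1.2-fold. A full factor of five needs nearly all exchange to use the stabilized route.

I therefore expect little slowing, most likely between none and twofold. I am only moderately sure, since truly global exchange could still give five. Similar rates would not invalidate the CD result.

I would not book the fivefold run. I would give both proteins the same roughly logarithmic schedule, starting within minutes and reaching about three parent B-helix half-lives. Sample densely at first, where A-chain protection may show the real gain. Keep the analog tube at temperature for one short, later session if its signals persist.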